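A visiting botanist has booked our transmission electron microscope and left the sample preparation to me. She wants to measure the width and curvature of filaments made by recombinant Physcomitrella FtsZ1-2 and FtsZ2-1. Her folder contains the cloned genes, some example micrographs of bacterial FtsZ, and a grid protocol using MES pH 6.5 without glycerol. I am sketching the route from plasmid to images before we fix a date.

What reaches the grid depends mostly on pH. At 6.5 I'd be photographing aggregates, and moving to neutral or copying the stroma is no sound remedy for these two proteins. I will assemble them in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**.

Three of my habits need suspending. I usually add salt to disperse clumps, but more KCl precipitates these isoforms. I reach for NaOH, but sodium inhibits them, so it must be KOH. I also drop glycerol before staining, but here it stabilizes the protein and stays in.

First I'll trim the predicted transit peptides (86 residues for FtsZ1-2, 42 for FtsZ2-1), put removable His₆-SUMO at each N terminus, and grow autoinduction cultures at 22–25 °C.

Next comes purification, which must already be alkaline at lysis. That means 25–50 mM glycine pH 9.5 containing 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, supplemented with 0.5 mM GDP for the protease step. Since the best dialysis buffer for each is unsettled, small portions will go into pH 9.5/150 mM KCl and pH 10.5/50 mM KCl. I'll centrifuge them and measure what remains dissolved before committing the batch.

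On imaging day, each protein goes into assembly buffer at 7.5 µM and 25 °C, followed by 5 mM GTP. Scattering at 350 nm should climb after a delay. Between five and ten minutes in, I'll let a drop adsorb for 30 seconds, rinse with water three times, and apply 2% uranyl acetate.

I expect straight bundles from FtsZ1-2 and thinner, mostly curved filaments from FtsZ2-1. Matching grids without GTP should show neither. There is little evidence behind these conditions beyond qualitative observation, so I'll screen a pilot set before her session. Her figure legends should say that the filaments formed in vitro at pH 10.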